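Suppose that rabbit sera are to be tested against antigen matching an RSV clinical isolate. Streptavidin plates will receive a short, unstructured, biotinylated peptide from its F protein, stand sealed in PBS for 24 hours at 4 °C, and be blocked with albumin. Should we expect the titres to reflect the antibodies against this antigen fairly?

Short peptides often stick poorly to plastic, but biotin anchors this one. A subtler issue is the long hold at a conventional temperature, which can disable a fragile structure without removing any material. Routine heating of plasma, for instance, leaves a meal that mosquitoes still drink but that no longer provokes some of their normal responses to blood.

Such damage requires a vulnerable structure. Whole RSV virions have one in prefusion F. Many clinical isolates are less stable at 4 °C than at 20 °C, and a refrigerated day can remove much of that signal while sparing total F, so untested virions are best coated briefly at 20 °C.

These wells, however, contain an unstructured peptide, with no prefusion fold to lose. Expect representative anti-peptide titres, and coat in the refrigerator as planned.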